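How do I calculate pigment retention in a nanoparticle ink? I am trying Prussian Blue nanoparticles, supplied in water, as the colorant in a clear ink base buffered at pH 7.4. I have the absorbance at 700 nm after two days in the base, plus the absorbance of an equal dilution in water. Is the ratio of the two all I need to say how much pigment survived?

That ratio will overstate the damage. Entering pH 7.4 shifts the pigment's band toward shorter wavelengths and weakens it by around a fifth within seconds, although the amount may differ for your product. This is a reversible response to pH, and the particles are still there. Actual breakdown takes hours.

Make a new sample, blank against pigment-free base, and read within a minute of mixing. Call that 100%. Two days later, at the same wavelength, temperature and pH, calculate retention as 100 × aged absorbance / freshly mixed absorbance, both measured in the base.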